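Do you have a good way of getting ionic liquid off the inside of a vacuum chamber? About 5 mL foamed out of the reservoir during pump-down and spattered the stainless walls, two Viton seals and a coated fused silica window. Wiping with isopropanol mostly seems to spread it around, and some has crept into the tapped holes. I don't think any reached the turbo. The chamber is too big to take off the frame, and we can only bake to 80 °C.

Blot up all you can with dry lint-free wipes, then switch to methanol, which dissolves many ionic liquids better than isopropanol. Acetone also works well on bare steel, and warm water suits hydrophilic salts, except tetrafluoroborates and hexafluorophosphates, which can hydrolyze to HF. Test on a spare drop first.

Cover the turbo inlet, switch off gauges and high voltage, ventilate well and wear gloves suited to the solvent.

- On the walls, work from the top down, following each damp wipe with a dry one. Expect three or four rounds, using a fresh face for every stroke.
- Flush the tapped holes with a syringe and blunt needle, draw the solvent back out, and scrub with an interdental brush. Sonicate the screws.
- Replace the Viton seals if you have spares. Otherwise, wash them in warm detergent solution, rinse and dry thoroughly. Acetone and methanol both swell them.
- Remove the window, rinse it with a solvent approved for the coating, and drag lens tissue across it.

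Pump down and bake at 80 °C for a day or two. This removes solvent and water but leaves ionic liquid, so check for smears with a flashlight beforehand. Traces in the threads are unlikely to affect your base pressure.

Next time, degas the liquid in a roomy flask at 50 to 60 °C first, then rough the chamber slowly.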